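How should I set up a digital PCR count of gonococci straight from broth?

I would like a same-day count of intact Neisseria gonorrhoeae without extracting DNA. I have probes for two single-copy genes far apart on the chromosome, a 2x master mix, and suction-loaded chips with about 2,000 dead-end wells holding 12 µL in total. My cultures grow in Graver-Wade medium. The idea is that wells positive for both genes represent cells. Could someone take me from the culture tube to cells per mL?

The most important step is to put the bacteria into the chip before they touch the master mix.

Most protocols have you combine everything in a tube, but gonococci lyse in alkaline conditions, including PCR reagents. A cell that bursts in the tube scatters DNA fragments among wells, so you lose a double positive and gain apparent free DNA. Adding cells last and hurrying only shortens that exposure. A cell that bursts inside its own well leaves both genes there and still counts.

1. Dilute the culture in fresh Graver-Wade medium to roughly 100 colony-forming units per µL, aiming for about 0.1 cells per well.
2. Separately, prepare 8 µL of cell-free mix containing 5 µL of 2x master mix plus your primers and probes.
3. Draw 2.5 µL of cell suspension into the chip, partly filling the wells.
4. Draw in the PCR mix.
5. Seal immediately with oil and cycle, starting with 10 minutes at 95°C.
6. Find the fractions of wells negative for gene A (qA), for gene B (qB), and for both (q0). Mean cells per well is ln[q0/(qA × qB)], which corrects for fragments sharing a well by chance.
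7. Multiply by the well count and dilution factor, then divide by the volume of cell suspension in those wells, in mL.

Before relying on the result, confirm that the second addition does not wash out the first, and compare a dilution series with plate counts. Also run supernatant from a spin at 1,000 × g for 15 minutes. It should give few double positives and about as many singles as the whole suspension. Some singles come from natural autolysis, but an excess in the suspension suggests lysis during handling.

The size of the advantage over very rapid premixing is not established, and long DNA fragments can mimic cells. Run a premixed aliquot alongside to measure the bias with your reagents.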